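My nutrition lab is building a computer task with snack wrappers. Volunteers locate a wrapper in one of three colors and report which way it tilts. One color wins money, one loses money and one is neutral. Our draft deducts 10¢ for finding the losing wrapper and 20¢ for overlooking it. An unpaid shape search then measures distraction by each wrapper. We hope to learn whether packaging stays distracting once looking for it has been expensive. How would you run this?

As drafted, looking for that wrapper saves 10¢ every time, so you could be training people to notice it. Make finding it the expensive outcome. Wrong and late answers should be worth zero for all wrappers. Correct answers on the losing wrapper should subtract 10¢ four times in five and add 10¢ the remaining time. Flip that for the winner, and leave neutral unpaid.

Tell volunteers just that their balance can rise or fall. With plain colors, people mostly carry on answering. That may not transfer to packaging, so pilot an 800 ms deadline and inspect accuracy and timeouts by wrapper and block.

Counterbalance the colors, and draw each target randomly from those with the lowest tally of correct answers. Otherwise, weak distraction might just mean less practice.

Measure slowing against the trained neutral wrapper, making sure the winner distracts before interpreting the loser. Afterward, ask what determined the payments and see whether people who mention color show a different distraction pattern. Spotting a wrapper in order to skip it should make it distracting, especially for them.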